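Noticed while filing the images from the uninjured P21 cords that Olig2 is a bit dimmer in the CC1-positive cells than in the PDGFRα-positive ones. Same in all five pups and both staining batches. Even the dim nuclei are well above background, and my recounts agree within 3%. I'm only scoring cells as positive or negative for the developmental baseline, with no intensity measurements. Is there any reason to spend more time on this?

No, this is the expected pattern. Olig2 is generally higher in PDGFRα-positive precursors and falls somewhat as they mature into CC1-positive oligodendrocytes. Seeing it in all five pups and both batches fits that biology.

It would only affect your baseline if dim nuclei were being scored as negative, and yours are well above background, with recounts agreeing within 3%. Keep the same scoring rule and add a line to your notes with an example image. If you later automate the counts, set the Olig2 threshold using the dimmer CC1-positive cells so that they aren't lost. You can finish filing and use the counts as they are.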